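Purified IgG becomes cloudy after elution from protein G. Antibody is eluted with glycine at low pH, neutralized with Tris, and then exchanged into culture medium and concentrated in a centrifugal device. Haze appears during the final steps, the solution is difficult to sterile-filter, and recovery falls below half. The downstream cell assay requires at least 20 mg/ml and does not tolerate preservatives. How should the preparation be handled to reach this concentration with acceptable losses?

The likeliest cause is concentrating in culture medium, where bicarbonate loses CO2, pH rises, and IgG and calcium phosphate can precipitate. Acid exposure may also seed aggregates.

1. Elute directly into about one tenth volume of 1 M Tris, pH 8.5, and confirm neutrality.
2. Exchange while dilute into 20 mM histidine, 150 mM saline, pH 6, then spin out aggregates.
3. Concentrate on a 30 kDa membrane in five-minute spins, mixing between them, to slightly above the required concentration. Rinse the membrane sparingly to recover protein.
4. Clarify, filter through a small 0.22 µm PES unit, and measure A280.
5. Add to medium just before use, with a buffer control. If little dilution is possible, dialyze into HEPES-buffered saline first.

If haze persists, try gentler elution or protein A, where the species permits.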